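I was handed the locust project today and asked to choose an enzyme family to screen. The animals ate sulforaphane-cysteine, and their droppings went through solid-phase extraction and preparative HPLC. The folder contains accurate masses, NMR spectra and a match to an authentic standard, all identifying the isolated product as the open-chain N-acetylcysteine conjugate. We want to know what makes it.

Could purification be misleading me about the enzyme? That worry arises with the cyclic mercaptopyruvate conjugate, which can form during cleanup from an amino analogue one dalton lighter, so that its missing nitrogen falsely seems to prove transamination. My product is the N-acetyl conjugate, though. Its cysteine nitrogen is still there, carrying an acetyl group that ordinary cleanup would not add. I have no nitrogen loss to explain, and the usual reading holds. I will shortlist N-acetyltransferases and assay tissue extract with the cysteine conjugate and acetyl-CoA, using boiled extract as my control.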